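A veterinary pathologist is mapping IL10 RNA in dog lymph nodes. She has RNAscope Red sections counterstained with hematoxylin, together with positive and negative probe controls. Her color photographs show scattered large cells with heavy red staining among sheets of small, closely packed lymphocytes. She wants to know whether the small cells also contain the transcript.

Can the photographs rule out expression in the lymphocytes?

No. Dark, crowded nuclei can cover faint dots while heavily stained cells remain visible.

What should she do next?

She should rephotograph the same fields with a TRITC/Cy3 filter, because the chromogen fluoresces. After confirming RNA preservation, she should count fluorescent dots within brightfield cell outlines, using cutoffs from the identically imaged negative control.

How much did brightfield miss?

Masking is plausible here, but the evidence comes from marrow. She can measure it by dividing the number of cells positive only in fluorescence by all fluorescence-positive cells.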